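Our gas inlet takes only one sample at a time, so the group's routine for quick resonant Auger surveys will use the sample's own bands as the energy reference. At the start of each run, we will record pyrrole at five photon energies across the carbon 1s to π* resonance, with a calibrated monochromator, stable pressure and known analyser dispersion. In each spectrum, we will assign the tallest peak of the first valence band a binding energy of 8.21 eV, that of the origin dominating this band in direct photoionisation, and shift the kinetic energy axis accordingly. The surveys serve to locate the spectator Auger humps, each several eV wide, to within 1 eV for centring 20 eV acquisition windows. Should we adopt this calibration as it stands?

The 8.21 eV assignment works in direct photoionisation because the vibrational origin is the tallest peak. On resonance, I also reach that ionic state by participator decay, after the nuclei have begun moving in the core-excited state. The levels stay fixed, but their intensities change, so the tallest peak may be vibrationally excited and may differ between photon energies.

I need the size of that error. Ring vibrations carry roughly 0.1 to 0.2 eV, so a maximum displaced by a few quanta would shift my axis by a few tenths of an eV. That would matter for vibrational assignments or dispersion measurements, but I only need broad humps to within 1 eV.

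Could I pick the wrong band? Pyrrole's second band lies about 1 eV deeper and might be enhanced more strongly. However, the rule specifies the first band, which keeps its direct photoionisation contribution and remains identifiable at the high kinetic energy edge of the valence spectrum. Any carbon 1s line from second-order light should lie several eV beyond that edge, so I can distinguish it too.

The calibrated monochromator fixes the photon energy, and the known dispersion lets me carry one reference across the spectrum. Contact and gas-related potentials shift valence and Auger electrons together, so referencing each spectrum removes them, while stable pressure limits drift during a scan.

That leaves an expected error of a few tenths of an eV, inside my tolerance, and a 20 eV window has several eV to spare on either side of a hump. I would adopt the calibration as it stands for these surveys.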